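A slab of thawed human brain spends weeks in metal salts during Golgi-Cox staining. Kept warm, it digests itself, probably before the stain gets in, and few neurons appear. Anything that carries the means of its own decay can lose a feature during preparation and seem never to have had it.

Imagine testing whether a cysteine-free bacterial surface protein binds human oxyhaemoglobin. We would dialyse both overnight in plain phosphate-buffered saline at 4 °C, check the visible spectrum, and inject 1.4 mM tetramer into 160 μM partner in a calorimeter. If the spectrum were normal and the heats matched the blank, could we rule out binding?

This sample also waits unprotected with something reactive inside it. Where the brain has digestive enzymes, concentrated oxyhaemoglobin releases oxidants, which probably injure the residues needed for contact. The spectrum reports only on the haem, so a true partner could be dismissed with nothing looking amiss. And although chilling helps the brain slab, it is not enough here.

A flat trace from millimolar oxyhaemoglobin held overnight without reductant is inconclusive. Start again with fresh proteins, since the damage may be permanent, and include 1 mM β-mercaptoethanol in the dialysis. Or gel-filter both and immediately inject 600–800 μM partner into 20–40 μM haemoglobin. Should that also give nothing, confirm by pull-down before reporting a negative.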